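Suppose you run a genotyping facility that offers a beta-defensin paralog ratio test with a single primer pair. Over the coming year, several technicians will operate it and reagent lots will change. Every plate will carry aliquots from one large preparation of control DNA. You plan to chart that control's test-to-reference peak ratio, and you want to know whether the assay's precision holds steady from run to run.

Before we approve this, recall when a lone primer pair gets us into trouble. It counts the copies it can amplify. If one copy has a variant at a primer site, a person can read exactly one too low, however often we repeat the test. That matters when we want the person's true count, and then we turn to an assay with several markers, such as multiplex ligation-dependent probe amplification.

Now look at what goes on this chart. It is the same DNA every time, compared with its own earlier results. If all its copies amplify, we have a steady baseline. If one never amplifies, we have a lower baseline that is just as steady. A constant undercount cannot hide drift, so the single test is the right tool and we go ahead in the ordinary way.

First, divide the control into single-use aliquots and store them together, so that repeated thawing does not become a source of change.

Second, run replicate control wells on each plate, and calculate the test peak divided by the reference peak for each well. Keep the decimals, because rounding to a copy number would conceal small movements.

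Third, collect a baseline of about twenty runs. Calculate the mean and standard deviation of the run averages. The standard deviation divided by the mean gives your between-run coefficient of variation, while the spread among wells on a plate gives within-run precision.

Fourth, draw warning lines at two standard deviations from the mean and action lines at three. Plot each new run, noting the operator and reagent lot.

Finally, investigate any point beyond an action line, any sustained shift or any widening of the spread. Look at reagents, pipettes and the instrument, correct the fault, and repeat the affected plates.

You need no second assay for this job. Keep the one primer pair and start the chart.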